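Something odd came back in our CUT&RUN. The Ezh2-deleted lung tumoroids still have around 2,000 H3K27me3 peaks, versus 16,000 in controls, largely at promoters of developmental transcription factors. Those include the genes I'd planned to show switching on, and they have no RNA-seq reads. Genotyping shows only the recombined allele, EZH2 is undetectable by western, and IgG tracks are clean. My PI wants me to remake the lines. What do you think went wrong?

Probably nothing went wrong, and I wouldn't remake the lines. Your controls support a complete knockout. Ezh2-null lung tumoroids can keep H3K27me3 at developmental promoters, probably through EZH1, so Hox genes that switch on in monolayers stay silent. New lines would probably behave identically.

1. Treat knockouts for seven to ten days with vehicle or valemetostat, an EZH1/2 inhibitor, at roughly 0.1 to 1 µM. Losing the peaks would implicate EZH1, which Ezh1 deletion can confirm.
2. Include a spike-in for that CUT&RUN, because ordinary normalization can exaggerate residual signal.
3. Check your genes by RT-qPCR with a positive control. If they stay silent without H3K27me3, they may lack activating factors or carry DNA methylation.

Meanwhile, look for upregulated genes near the 14,000 lost peaks, especially lung lineage genes such as Foxp2, and take those to your PI as candidate EZH2-dependent targets.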